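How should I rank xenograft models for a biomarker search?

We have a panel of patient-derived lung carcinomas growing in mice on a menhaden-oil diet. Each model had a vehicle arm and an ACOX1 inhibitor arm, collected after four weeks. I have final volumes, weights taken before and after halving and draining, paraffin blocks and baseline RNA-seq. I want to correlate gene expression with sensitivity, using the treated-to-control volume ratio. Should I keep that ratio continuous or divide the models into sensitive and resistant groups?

**Best answer:** First rebuild your sensitivity score from the non-necrotic, pan-keratin-positive cells in whole sections. On a fish-oil diet, blocking ACOX1 can deplete carcinoma cells with little change in volume, apparently because fluid, dead tissue and possibly stroma take their place. A sensitive model could land at the resistant end of your ranking, and every gene correlation would inherit the error. Weight probably has the same weakness.

1. Write down the new endpoint before examining slides, and disclose that you adopted it after collection.
2. Cut complete cross-sections at three or more evenly spaced depths. Stain for pan-keratin, vimentin and nuclei, and locate necrosis on neighboring H&E sections. Any model that lacks or loses keratin needs a human-specific marker.
3. Scan each section entirely and analyze coded images with fixed thresholds. Picking well-preserved fields would skip the response.
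4. Accept keratin-positive cells only if they have intact nuclei and lie outside necrosis, because debris also stains. Remove skin, and tally vimentin-positive, keratin-negative stroma separately.
5. Divide the accepted cell area by total tissue area, counting necrosis and stroma but omitting tears and emptied cavities. Multiply this fraction by drained weight to get each mouse's viable burden. Report both factors.
6. Check the software against hand annotations in all arms, and log tissue loss. Discarding ragged sections could eliminate your strongest responders.
7. For each model, subtract mean log burden under vehicle from mean log burden under drug. Correlate this continuous score with expression, correcting for multiple testing.

Evidence for this bias is limited, and its size may vary across your panel. Plot the new scores against the volume ratios, then see whether necrosis, stroma or weight lost on draining explains the models that change rank.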